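Six molecules of palmitic acid per molecule of defatted albumin brighten the gold nanoclusters grown in it, probably by changing their immediate surroundings. Ordinary albumin brings its own fatty acids, so a little of the glow credited to the protein is owed to its cargo.

My other reading concerned antimycin A, a respiration blocker. One lot can halt heart-derived cells that keep dividing in other lots. The reason is unknown, and someone with only that vial would confidently blame respiration. The chemistry differs, but both invite a mechanism built on the name on the bottle.

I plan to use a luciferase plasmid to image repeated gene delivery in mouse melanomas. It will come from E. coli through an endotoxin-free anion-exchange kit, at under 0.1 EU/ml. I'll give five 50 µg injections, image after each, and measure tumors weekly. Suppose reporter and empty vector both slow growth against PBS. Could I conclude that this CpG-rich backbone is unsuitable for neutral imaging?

The two plasmids would share a purification as well as a backbone, and their agreement can't tell me which is acting. My DNA could have cargo as albumin does, and repeated kit preparations could amount to returning to the same antimycin vial. I might discard a serviceable vector.

So I couldn't conclude that. Empty kit plasmid can restrain tumors at this endotoxin level, and does so only minimally after Triton X-114 extraction. The likeliest explanation, still lightly supported, is an immunostimulant invisible to the assay.

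I'll split a vector batch and extract half three times with 0.03 volumes of equilibrated detergent, then precipitate it. With dose and supercoiled fraction matched, I'll compare both halves against PBS. If contamination is responsible, growth with extracted DNA should approach the PBS curve. CpG becomes worth investigating if it doesn't.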